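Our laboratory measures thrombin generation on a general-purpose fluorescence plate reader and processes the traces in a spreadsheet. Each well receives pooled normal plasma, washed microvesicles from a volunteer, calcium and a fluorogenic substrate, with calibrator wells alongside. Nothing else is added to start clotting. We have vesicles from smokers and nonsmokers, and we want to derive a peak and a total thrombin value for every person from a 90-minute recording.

Block the plasma's tissue factor pathway inhibitor with antibodies, starting at 100 µg/mL for 15 minutes at 37°C.

The reason follows from the signal. Fluorescence slope reflects free thrombin plus thrombin bound to alpha-2-macroglobulin. Subtracting the bound part requires a finished curve. The inhibitor damps weak vesicles, so their curves run late, repeat poorly and never finish, even without corn trypsin inhibitor or added phospholipid. On any reader, totals are then missing and peaks inflated.

Unbraked plasma must also stay quiet, so collect it in low-contact-activation tubes and verify flat antibody-treated blanks.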